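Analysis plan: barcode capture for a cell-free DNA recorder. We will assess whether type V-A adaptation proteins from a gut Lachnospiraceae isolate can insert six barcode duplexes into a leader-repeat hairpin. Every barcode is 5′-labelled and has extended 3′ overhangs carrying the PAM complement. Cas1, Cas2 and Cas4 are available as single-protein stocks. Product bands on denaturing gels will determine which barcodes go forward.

Each barcode will be incubated with micromolar Cas4 before any Cas1 is present. When type V-A proteins are purified apart, Cas1 can stop Cas4 from trimming, so a combined mixture could make every barcode look unusable.

A pilot titration and time course will identify conditions that shorten the DNA without consuming it, starting from 5 µM Cas4 and 10 nM duplex for 30 minutes at 18 °C, with 10 mM MgCl₂ and 1 mM DTT. Integration will follow for 30 minutes at 30 °C upon addition of 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. EDTA and proteinase K will end the reaction.

The order effect has not been established for this organism, so simultaneous addition will also be tested before we fix the protocol. Controls will comprise Cas4 omission, catalytically inactive Cas4, a pre-trimmed duplex without Cas4, and cleavage with and without Cas1. Barcodes will be ranked only under an order that yields product, and junctions will be sequenced to establish orientation. If a single-step recorder is required, we will try a co-expressed, co-purified complex.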